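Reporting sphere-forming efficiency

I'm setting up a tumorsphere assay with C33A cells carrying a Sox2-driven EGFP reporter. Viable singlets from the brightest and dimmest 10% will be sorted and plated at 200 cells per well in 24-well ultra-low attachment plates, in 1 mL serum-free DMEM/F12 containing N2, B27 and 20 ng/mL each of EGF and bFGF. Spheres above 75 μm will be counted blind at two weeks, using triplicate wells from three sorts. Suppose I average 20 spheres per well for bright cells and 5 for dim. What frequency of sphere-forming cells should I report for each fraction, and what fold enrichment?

I get 20/200 and 5/200 from the counts, but I want to check what the handling does to those cells. The ultra-low attachment surface prevents anchoring and also leaves cells free to drift together. With 200 cells over roughly 2 cm², I have about one cell per square millimetre, or 0.2 per microlitre, which is very sparse for a sphere assay. A 75 μm sphere needs roughly a hundred cells, so clumping alone cannot make twenty of them. Occasional mergers could alter the counts, but explaining a fourfold gap would require extensive, fraction-specific aggregation. That seems unlikely with sorted singlets, provided I avoid swirling the plates.

Dissociation and sorting can also injure cells that still pass a viability gate, while bFGF loses activity in warm medium over days. Either could lower the absolute yield. Both fractions receive the same treatment, though, and I see no particular reason for a bias approaching fourfold. I would replenish growth factors equally and gently, and treat the frequencies as specific to these culture conditions.

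I would report sphere-forming efficiencies of 10%, or 1 in 10 plated cells, for the bright fraction and 2.5%, or 1 in 40, for the dim fraction. That is a fourfold enrichment of bright over dim, for spheres above 75 μm at two weeks, with uncertainty calculated across the three sorts.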